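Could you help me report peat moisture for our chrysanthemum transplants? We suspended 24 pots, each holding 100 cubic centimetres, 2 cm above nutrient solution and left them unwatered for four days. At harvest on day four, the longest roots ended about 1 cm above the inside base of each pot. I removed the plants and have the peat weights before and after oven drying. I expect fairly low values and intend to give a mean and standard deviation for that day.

Your plan is appropriate. Suspended peat can become unexpectedly wet when roots reach the solution and cling together, since a bundle of just three can wick enough across a 1–2 cm gap to maintain over 70% water. Your roots were all still inside their pots, so none had that connection. With no watering or contact with the liquid, the peat was simply losing its initial water to the air and the plants.

1. Subtract each dry weight from its fresh weight, using the same tare for both.
2. Calculate percent water by volume as 100 × grams lost / pot volume in cubic centimetres. For your pots, each gram lost equals one percentage point.
3. Plot the values and check any odd ones against your weighing records.
4. Report the mean, standard deviation and number of pots.

In the methods, give the gap, pot height and sampling day, and say that no roots had emerged. You can read low values as ordinary drying over those four days.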